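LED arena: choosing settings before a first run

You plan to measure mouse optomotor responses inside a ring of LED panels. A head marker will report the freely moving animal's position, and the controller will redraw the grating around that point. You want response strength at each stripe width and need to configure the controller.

Most users first select instant following. On a four-monitor rig, overly fast recentering makes mice appear agitated, and their jerks sometimes trigger further shifts, so watch for this with LEDs too. The sudden shift is the probable trigger, but tracking jumps remain possible. Apply a moving average only to the position that centers the grating. Using live mice, lengthen it until any cycles of jerk and shift stop, with 20 frames as one workable value. Save the shortest window that does this and use it for all groups.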